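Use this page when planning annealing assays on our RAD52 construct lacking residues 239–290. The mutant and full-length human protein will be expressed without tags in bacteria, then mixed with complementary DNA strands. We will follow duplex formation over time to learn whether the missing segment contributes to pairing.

1. Run each protein on high-resolution cation exchange, because one SDS-PAGE band can conceal both open and closed rings.
2. Identify the peaks by electron microscopy class averages and record their proportions. Labs get different results, sometimes seeing closed rings alone.
3. Assay each form separately. Closed rings can have about a tenth of the affinity for single-stranded DNA, and this deletion can raise their share, mimicking a defect.
4. Compare the same form of both proteins, ideally open. If they share none, do not attribute a defect to the missing segment alone.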